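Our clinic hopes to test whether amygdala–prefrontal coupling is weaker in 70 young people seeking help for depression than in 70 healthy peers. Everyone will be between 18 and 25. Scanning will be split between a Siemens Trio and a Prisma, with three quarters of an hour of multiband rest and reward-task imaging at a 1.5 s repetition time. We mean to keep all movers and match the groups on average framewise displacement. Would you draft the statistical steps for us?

Keep the matching, but allow for what it leaves unmatched. One person may move in rare jerks and another in a constant small wobble, with the same average framewise displacement (FD). On both your scanner models, in distressed and healthy young adults, magnitude explains just half or so of the variance across FD features. Spikiness, frequency content and autocorrelation vary along additional axes.

First, describe each run. Compute the FD mean, median, standard deviation and skewness, the logarithm of the maximum, and a gamma fit's shape and log scale. With a maximal overlap wavelet transform, find what fraction of variance lies from 0.01 to 0.08 Hz. Also divide the variance above 0.08 Hz by that from 0.005 to 0.01 Hz and take the logarithm. Finish with the three Hurst estimates from MATLAB's wfbmesti.

Second, describe each person. Average the twelve values across runs, standardize them over all 140 participants, and retain about five principal components.

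Third, look for the links a confound would need. Compare your clinic and healthy groups on the features and components, and test whether they add to mean FD in predicting amygdala–prefrontal coupling. These features show no detectable overall relationship with depression measures at this age, so the result may well be reassuring. Your own groups still need the test.

Fourth, estimate the depression effect with scanner and mean FD as covariates. Repeat with the components added, and compare the coefficients and confidence intervals. Treat this as a sensitivity analysis, since superior bias removal has not been established and some real clinical variance could be lost.

Present the pair of results together. With no additional links and a steady coefficient, conclude that mean FD is enough. If the coefficient shifts materially, state that in the abstract alongside the group difference.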